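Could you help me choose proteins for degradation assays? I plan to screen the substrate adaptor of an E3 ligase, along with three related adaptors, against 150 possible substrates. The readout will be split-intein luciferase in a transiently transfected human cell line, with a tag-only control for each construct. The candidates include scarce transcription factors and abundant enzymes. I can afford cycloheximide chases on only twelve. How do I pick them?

Your twelve will depend on how you estimate background. In transiently transfected HEK 293T cells, a tenfold increase in the product of bait and prey tag-only signals, B × P, brings only about five times the background. Expect something similar in your cells, in which case dividing by that product could cost your abundant enzymes their places.

Add several dozen implausible adaptor and prey combinations to the same run, spanning the candidates' B × P values, plus some known binders. Using only the implausible pairs, regress log pair signal on log(B × P) to obtain intercept α and slope β. Keep a few back to check that their residuals show no trend.

If β comes out close to one, ordinary division will serve. If the plot curves or barely follows a line, check the reader's linear range and measure protein levels before choosing anything. If it is straight and shallower, rank each signal S by log S − α − β·log(B × P), and chase the twelve best-scoring proteins within the range your negatives cover.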